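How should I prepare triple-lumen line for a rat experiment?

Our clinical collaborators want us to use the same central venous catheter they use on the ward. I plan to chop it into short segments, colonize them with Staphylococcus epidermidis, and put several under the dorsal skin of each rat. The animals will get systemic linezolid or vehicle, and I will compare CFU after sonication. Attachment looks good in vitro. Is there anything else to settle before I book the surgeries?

**Best answer**

Yes. Slice the segments lengthwise before you colonize them, and implant them with the opened channels down against the tissue. Inspect all three lumens, because a single cut can easily miss one.

A buried segment has no circulation through it, and the rat's tissue and immune cells clog its channels. That probably keeps much of the antibiotic out. Your sonicator will still release the bacteria inside, so treated rats can resemble controls even when the drug is active.

I would work in this order:

1. Choose one length between 0.5 and 1 cm, and open every segment in the same way, leaving no channel enclosed.
2. Leave the segments in serum overnight. Give them 90 minutes at 37°C with about 10⁶ cells/mL, rinse, and plate a few extras to see that loading is uniform.
3. Slide them into the tunnels open side down, in vehicle rats too. Look for overlaps and flips before suturing.
4. Follow untreated counts and begin dosing at the plateau. The usual guess of three days comes from dexamethasone-treated mice, so check it in rats.
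5. Pilot a drug you expect to work against vehicle, using a regimen suited to rats and your isolate.
6. In the main run, collect one group just before treatment so that you can tell killing from stalled growth. At every harvest, note how the segments lie and whether they are clogged.
7. Average log10 CFU per rat, then subtract the linezolid group mean from the vehicle group mean. Repeat with an independent cohort.

The evidence for opening is thin, and some drugs may enter whole segments adequately. You can check by running both forms side by side, especially if your reference drug fails. Also tell your collaborators that a good result does not mean linezolid would clear a patient's line. Questions about lock solutions need an intact vascular catheter.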